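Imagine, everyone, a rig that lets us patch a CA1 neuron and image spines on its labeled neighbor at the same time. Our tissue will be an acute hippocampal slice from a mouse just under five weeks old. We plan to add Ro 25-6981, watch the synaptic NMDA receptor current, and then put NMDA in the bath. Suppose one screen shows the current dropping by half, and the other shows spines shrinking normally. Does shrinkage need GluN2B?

Those two screens get their signals from different activities of the receptor. The electrode counts charge passing through the pore. The microscope shows the consequence of agonist binding to GluN2B and signaling through its cytoplasmic tail. In juvenile mouse slices, you can plug the pore and the spines still shrink. Delete GluN2B, or give it the tail of GluN2A, and they largely stop. So the answer is yes, and Ro 25-6981 has missed it. Recording both signals at once doesn't make one a measure of the other.

What belongs in the bath is conantokin-G, which competes with agonist at GluN2B. Write down 2 µM, beginning 40 minutes before you record and continuing throughout, with separate slices in vehicle. You image a baseline, apply 20 µM NMDA for 3 minutes and stay with those spines for an hour. Roughly 15% volume loss becomes a few percent.

Your current will fall too, so this drug alone can't tell you whether ions matter. But we asked about the subunit, and for that you reach for conantokin-G.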